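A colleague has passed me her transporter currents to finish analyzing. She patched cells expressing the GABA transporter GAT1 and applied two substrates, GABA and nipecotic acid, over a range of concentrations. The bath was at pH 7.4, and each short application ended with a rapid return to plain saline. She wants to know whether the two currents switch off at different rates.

Fitting the saline washout is the usual approach, and it misleads when a lipophilic amine soaks into cells uncharged, leaks back and rebinds. At the serotonin transporter, that calls for pH 5.5 and a direct jump into blocker, though labs report mixed success and anyone trying it should check against buffer.

Both substrates here are hydrophilic zwitterions with negligible passive entry, so that cause is absent. I will keep her recordings, confirm that exchange was fast enough, fit exponentials at nearly saturating concentrations and compare the rates within cells.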